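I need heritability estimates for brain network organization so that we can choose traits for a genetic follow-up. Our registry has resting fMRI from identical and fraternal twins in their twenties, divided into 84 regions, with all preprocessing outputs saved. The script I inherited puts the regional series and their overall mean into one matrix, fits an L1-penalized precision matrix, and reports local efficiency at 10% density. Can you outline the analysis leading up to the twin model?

Rebuild the networks first. Head movement is itself partly heritable, so a metric that tracks it can look heritable for the wrong reason.

Your script appears to control for the global signal, because partial correlations condition on every other column. With graphical lasso, however, that extra column leaves the link between motion and graph metrics essentially intact. Removing the signal beforehand weakens the link. Your 10% graphs sit within the vulnerable band of roughly 5–25%, above which the estimator alone becomes largely insensitive.

Start by confirming that nuisance regression covered drift, white matter, cerebrospinal fluid, six realignment parameters, their one-frame lags, and the squares of those twelve. Neither this nor frame censoring is sufficient.

Next comes the change that matters most. Take the mean column, g, out of the matrix. For each region x, estimate an intercept a and slope b by ordinary regression on g, and replace x with x − a − b·g. Fit graphical lasso to these 84 columns. Also fit the 84 original columns, because global regression can distort real group differences.

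Adjust the penalty twin by twin to match densities across approximately 2–50%. Plot the correlation between local efficiency and mean framewise displacement against density for both pipelines. Compare them with a paired bootstrap, resampling whole families. The evidence behind this recommendation is thin, so this check matters.

If you want to audit the old script, see whether its mean column gains edges or alters any regional ones. The penalty may suppress its edges, although that explanation is unproven.

Finally, enter mean displacement and mean connectivity, each twin's average correlation over region pairs, as covariates for efficiency in the twin model. Adjusting edges as well offers no clear gain. Present heritability under both pipelines, noting that adjustment may discard real variance shared by movement and brain organization.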